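Low on the CD11b axis lies a cloud of cells that controls lack. They appear among microglia, the brain's immune cells, after developmental loss of the actin regulator Arp2/3. Nobody knows why this identifying marker falls, but selecting on it risks discarding the most altered cells.

I've also been reading about cultures infected with a fluorescent virus that fuses cells. Dying cells go dark, though some stay attached, so the most advanced infections are scored as no infection. Both methods overlook the cells that have changed most.

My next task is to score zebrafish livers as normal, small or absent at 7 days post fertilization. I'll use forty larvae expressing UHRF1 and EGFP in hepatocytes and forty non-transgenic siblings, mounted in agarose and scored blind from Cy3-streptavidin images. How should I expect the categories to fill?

My "absent" really means "unlabelled", and a perturbation can remove a label while leaving the tissue. Endogenous biotin, streptavidin's target, is my CD11b or viral fluorescence. The analogies can't give the timing, but in this line staining disappears between days 5 and 7, probably as hepatocytes lose specialised functions. I expect normal siblings and many falsely liverless transgenics.

Using the same stain is no protection when only one group loses it. EGFP still reveals these livers, so I'll protect it during processing and add day 5 transgenics, which show both labels. If independent tracings of their lobes match, I'll assign day 7 categories from EGFP areas in transgenics and streptavidin areas in siblings, recording stain loss separately.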